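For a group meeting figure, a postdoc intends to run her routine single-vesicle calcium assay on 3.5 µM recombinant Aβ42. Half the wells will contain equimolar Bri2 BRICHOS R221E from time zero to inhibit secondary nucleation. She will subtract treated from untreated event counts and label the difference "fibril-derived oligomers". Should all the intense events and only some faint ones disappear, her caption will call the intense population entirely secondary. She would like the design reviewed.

An event is recorded when an oligomer has both formed and remained able to let calcium through a membrane. The subtraction assumes that BRICHOS changes only the first of these. For recombinant Aβ42 on vesicles it changes the second as well, suppressing the intense population after formation. The difference therefore cannot be labelled fibril-derived.

The most valuable addition is a short experiment on her untreated wells. At the aggregation midpoint, she should remove a sample and divide it, adding BRICHOS to 3.5 µM in one part and an equal volume of buffer in the other. After an incubation too brief for much new aggregation, she should assay both, plus BRICHOS without peptide, and classify events by influx. Were activity preserved, she could lean towards reduced formation and verify the route by seeding. She should expect the intense count to drop, however, and plan three replacement panels.

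The first should show each population's time course fitted together with fibril growth at 2, 3 and 5 µM peptide. The model must allow primary nucleation, since intense events appear sooner than a mainly secondary model predicts.

The second should compare unseeded wells with wells given sonicated fibrils at 1.5% or 2.5% of the monomer concentration. Seeding favours secondary products, and with Aβ42 it gives mostly faint events.

The third should use an unrelated inhibitor of the same step, such as M1 at 0, 5 and 20 µM with 3 µM peptide. This small molecule has the reverse selectivity, depleting faint events while intense ones dominate.

Her proposed caption thus picks the wrong population as the clear secondary product. The intense oligomers most likely begin by primary nucleation, with any additional supply from fibrils unsettled. She should relabel the subtraction "activity lost with BRICHOS" and add pathway labels only where all three new panels concur.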